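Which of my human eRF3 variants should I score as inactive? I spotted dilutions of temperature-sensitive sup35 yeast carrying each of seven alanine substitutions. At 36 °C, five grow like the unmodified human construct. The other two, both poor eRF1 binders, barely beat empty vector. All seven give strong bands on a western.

Score them once the yeast eRF3 is gone. It can survive heating and monopolize eRF1, making poor binders look inactive even when well expressed.

Move the plasmids into a strain with doxycycline-repressible SUP35, verify depletion with a yeast-specific antibody, and spot again at 36 °C. Improvement confined to those two indicates competition, while continued failure indicates real defects.

Include the five good growers, because if a protein self-assembles, the resident version can also cover for a broken one. Experience varies among labs, so see whether either effect occurs in your hands.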